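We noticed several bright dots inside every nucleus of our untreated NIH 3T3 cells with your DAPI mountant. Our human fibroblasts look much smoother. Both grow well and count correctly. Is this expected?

Yes, this is normal for NIH 3T3 cells. The dots are chromocenters, clusters of tightly packed heterochromatin from around the centromeres of several chromosomes. In mouse cells these regions contain large blocks of AT-rich major satellite DNA, and DAPI binds AT-rich DNA preferentially, so they stand out brightly. Human satellite DNA differs in composition and clusters much less conspicuously, which is why your human fibroblasts look smoother.

Expect the number and size of the dots to vary with cell cycle stage and focal plane. You may also see a few dark patches, which are nucleoli. Apoptosis looks different, with shrunken, intensely bright or fragmented nuclei, usually in only some cells. With dots in every nucleus, good growth and correct counts, you have no reason to change the mountant or your protocol.

For imaging, set the exposure on the 3T3 cells so that the chromocenters stay just below saturation, especially if you plan to measure intensity. If a future analysis starts splitting nuclei at the dots, apply a Gaussian blur of about two pixels before segmentation and take measurements from the original image. Any score for nuclear texture or condensation should use each cell type's own untreated control. The pattern is also a handy way to tell mouse from human cells if you ever grow them together.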